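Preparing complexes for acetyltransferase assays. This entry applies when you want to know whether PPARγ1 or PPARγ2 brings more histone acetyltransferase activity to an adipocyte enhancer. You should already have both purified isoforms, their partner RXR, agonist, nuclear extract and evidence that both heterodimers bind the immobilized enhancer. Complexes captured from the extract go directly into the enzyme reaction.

1. Run complete pulldowns with each isoform at zero and 0.06 to 4 µg in twofold steps, under otherwise final conditions. Extra factor can reduce coactivator capture, even with spare DNA and unbound protein removed.
2. Blot for an established shared coactivator, because DNA binding does not predict recruitment. The decline's prevalence is unknown, so inspect both curves.
3. Extend any series that is best at an endpoint, since its optimum may lie beyond.
4. Assay activity at each isoform's lowest input giving near-maximal recovery above background. Optima can differ several-fold, so equal loading could make the stronger recruiter seem less active.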